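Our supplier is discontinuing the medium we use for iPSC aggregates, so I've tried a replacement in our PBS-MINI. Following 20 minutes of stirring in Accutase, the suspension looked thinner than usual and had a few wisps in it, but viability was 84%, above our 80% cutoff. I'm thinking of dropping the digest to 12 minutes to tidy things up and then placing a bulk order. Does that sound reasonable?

Delay the order until you have measured recovery. Those wisps may be DNA from ruptured cells, and viability can pass even when most of the culture never reaches the counter.

Use a spare vessel, with the old medium alongside. Pull 3 mL of fully mixed culture just before harvest and record what remains. Digest the pelleted sample, unstirred, in 1 mL Accutase for 20 minutes at 37°C. Flick every five minutes, triturate once time is up, and count in triplicate. One-third of the mean is your starting density. Harvest normally and calculate:

Recovery = total harvested cells / (starting density × remaining volume).

Set your cutoff from replicate old-medium harvests. A large deficit despite identical enzyme exposure implicates stirring, so 12 minutes may solve nothing. Medium-dependent shear sensitivity is plausible, though not proven. See whether reduced speed, gentle external dissociation or Pluronic during growth improves recovery, as none is a verified remedy.

Buy once recovery, expansion and aggregate appearance have held through at least three successive vessel passages using your chosen harvest.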